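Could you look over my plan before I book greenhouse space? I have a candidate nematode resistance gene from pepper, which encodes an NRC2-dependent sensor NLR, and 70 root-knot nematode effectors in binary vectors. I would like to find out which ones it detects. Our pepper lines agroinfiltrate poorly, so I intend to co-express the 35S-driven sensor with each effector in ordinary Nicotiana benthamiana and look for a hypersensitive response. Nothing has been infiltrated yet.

Cell death in this assay comes from the NRC helpers, and a sensor from another species can switch on those of N. benthamiana with no effector present. All 70 spots would then look positive. A weaker promoter may not prevent that, so settle the helper pairing first.

1. Sow nrc2/3/4 knockouts alongside wild type. Clone the pepper NRCs and their N. benthamiana counterparts under 35S.

2. Infiltrate your sensor by itself into both genotypes. If it is quiet and functional in wild type, keep your original plan. If only wild type dies, keep the candidate and replace the helpers. You need the knockout for this, because adding a pepper NRC to wild type leaves the troublesome helpers in place. Death in both genotypes needs another explanation.

3. In the knockout, try every helper with and without your sensor. Look for one that causes no death in either case, beginning with pepper NRC2. Do not skip this test, as even a pepper helper may fire with the sensor alone.

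4. Check that your chosen helper gives death with a known compatible sensor and effector. An inactive helper would also look quiet.

5. Screen in knockout leaves with three components in every test spot: sensor, chosen helper and one effector. Begin at an OD600 of 0.2 and score after three days.

6. Run sensor plus helper as your negative control and the known pair plus helper as your positive control. Retest hits with an unrelated sensor and the same helper, which should leave the tissue alive.

7. Test stable transformants with nematodes, since responding to an overexpressed effector does not prove resistance.

If you find pepper accessions that infiltrate well, screen there first and carry forward only effectors that kill resistant but not susceptible plants. You could also co-express sensor and effector in the susceptible accession.

Evidence for helper replacement is narrow and comes from shortlisted effectors. Nobody knows how common the mismatch is, so let your pilot decide.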